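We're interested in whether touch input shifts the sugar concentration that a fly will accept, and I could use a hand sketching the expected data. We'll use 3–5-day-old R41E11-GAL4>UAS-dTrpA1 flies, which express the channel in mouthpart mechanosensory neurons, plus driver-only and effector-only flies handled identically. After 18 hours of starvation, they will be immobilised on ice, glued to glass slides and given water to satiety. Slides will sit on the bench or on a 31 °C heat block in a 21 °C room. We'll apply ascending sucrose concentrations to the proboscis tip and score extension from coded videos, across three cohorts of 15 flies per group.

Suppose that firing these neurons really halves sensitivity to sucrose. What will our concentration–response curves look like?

Halved sensitivity should shift the warmed experimental flies' sigmoid curve twofold to the right, about 0.3 log units, with the same plateau.

Warmth itself could alter proboscis extension, which would mislead you if you compared only heated and unheated experimental flies. However, both parental controls sit on the same block, so any general temperature effect appears in their curves too, and activation adds its shift on top.

The expectation therefore holds. At 21 °C, where dTrpA1 is essentially inactive, sketch three overlapping curves. At 31 °C, draw the controls together and the experimental curve to their right. If warmed controls respond half-maximally at, say, 50 mM, experimental flies will need about 100 mM.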